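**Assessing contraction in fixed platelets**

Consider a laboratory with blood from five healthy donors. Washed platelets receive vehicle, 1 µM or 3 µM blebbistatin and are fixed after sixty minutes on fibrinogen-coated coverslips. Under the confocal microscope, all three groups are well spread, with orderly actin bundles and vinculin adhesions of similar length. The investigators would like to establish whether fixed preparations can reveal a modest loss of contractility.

A quick report of "no effect" would overlook a substantial defect. Expect traction to fall by about half at 1 µM, whereas alignment and circularity hold until doses more than ten times higher. Measuring adhesion length at finer resolution helps little. The informative change is looser packing within adhesions and bundles, which is measured as follows.

First, make the samples comparable. Intensities and localisation counts depend on preparation, so stain and image all conditions from a donor together, with identical settings and blinking correction. Select regions blind in roughly 20 to 50 cells per condition.

Second, acquire phalloidin STED images with pixels near 20 nm. Take a profile at right angles to each bundle, subtract background, integrate, and divide by the full width at half maximum. Inhibition should lower this ratio.

Third, segment co-stained myosin IIA clusters in STED images using a constant threshold. Their median intensity per cell should decline.

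Fourth, label vinculin with Alexa Fluor 647 on separate coverslips for STORM. Apply DBSCAN to regions inside adhesions, beginning with a 17 nm radius and a minimum of 15 points. Check these values against localisation precision and background in controls, then fix them and confirm that neighbouring values give the same conclusion. Record clusters per adhesion area, cluster area, localisations per cluster and density (localisations divided by cluster area). Clusters should become larger and less dense, although localisations are not molecule counts.

Finally, average within cells and compare paired donor summaries. Include adhesion length, alignment and spread area as controls that should scarcely change. Ragged outlines, disordered actin and more nodules point to stronger inhibition.

These expectations rest on limited pharmacological evidence, so use a pilot to gauge effect sizes and donor variation. Packing indicates force only indirectly, and micropost arrays should confirm the reduction. Inherited disorders and other substrates require their own validation.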